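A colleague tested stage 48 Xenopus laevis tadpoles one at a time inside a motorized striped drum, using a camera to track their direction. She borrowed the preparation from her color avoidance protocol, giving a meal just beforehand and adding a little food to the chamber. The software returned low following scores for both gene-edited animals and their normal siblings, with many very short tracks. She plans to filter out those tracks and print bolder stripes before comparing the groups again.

Blaming the stripes would confuse a lack of swimming with a lack of seeing. Short tracks in normal siblings suggest animals that barely moved, as tadpoles often do when full. A camera cannot extract a swimming direction from a resting animal any more than a person can. The overall score is the share with usable tracks multiplied by the share of those that follow, so inactivity drags it down. Filtering would leave her with only a small sample.

The borrowed preparation is the likely cause. Food supports avoidance learning, but that requirement does not transfer to the drum. She should put both genotypes into clean medium a full 24 hours before recording, give no further meals, and rinse the chamber free of food. She should then run the existing stripes in both directions, average the following fractions, and feed the animals straight away.

The size of the benefit is not established, so she should first check that a few fasted siblings stay healthy and mostly swim. If active normal animals still follow poorly, the stimulus deserves attention.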